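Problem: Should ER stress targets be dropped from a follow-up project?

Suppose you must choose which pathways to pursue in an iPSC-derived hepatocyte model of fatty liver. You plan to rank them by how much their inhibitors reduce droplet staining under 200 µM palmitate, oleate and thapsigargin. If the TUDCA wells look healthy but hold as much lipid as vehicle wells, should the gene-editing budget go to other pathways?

Keep ER stress on the list for now. In one iPSC-derived line, 200 µM palmitate completely hides a TUDCA rescue that is evident at 0–50 µM and already fading at 100 µM. The cells stay viable, so healthy wells offer no reassurance. Nor does another compound's success, since obeticholic acid still works at the high load.

Retest before ranking. Pretreat with 500 µM TUDCA or vehicle, then apply 0, 50 or 200 µM palmitate with 25 µM oleate and 1 µM thapsigargin. Run fatty acids alone at each load to reveal what thapsigargin adds, along with carrier and thapsigargin-only wells. Equalize albumin, and record lipid per cell and nuclear counts at 18 hours.

If TUDCA works only at the lower loads, the original assay masked it. Use those loads, even though you lose half to two-thirds of the signal. If it works nowhere, check that thapsigargin raises lipid and that TUDCA reduces 4-hour CHOP mRNA before judging the pathway.

Fund the ER stress edits when rescue is backed by an unrelated chaperone or knockdown that brings down both lipid and stress markers.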